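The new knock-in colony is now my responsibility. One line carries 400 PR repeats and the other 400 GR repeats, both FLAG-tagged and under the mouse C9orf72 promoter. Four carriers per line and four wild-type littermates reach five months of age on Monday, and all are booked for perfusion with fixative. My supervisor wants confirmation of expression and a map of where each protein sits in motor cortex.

I should change Monday's collection so that one hemisphere per mouse is frozen unfixed for RNA and protein. At this length and expression level, polyPR may give no stain even beside obvious polyGR. Adding anti-PR would not protect me, since it needs accessible epitope just as anti-FLAG does. With only slides, I could mistake an expressing line for a silent one.

My qPCR will run from an upstream exon junction into FLAG, with 2^(−ΔΔCt) normalized to a housekeeping gene and the GR line. Matching RNA will not guarantee matching protein, so the lysate matters most. I will homogenize in RIPA plus 2% SDS, sonicate, spin at room temperature for 20 minutes at 13,000g, and put supernatants from every genotype through both repeat sandwich immunoassays.

Then I will pilot both stains on the fixed hemispheres, which also checks whether this thinly documented problem affects our mice. I will map only signal above wild type. If PR appears in lysate alone, I will tell my supervisor that it is made and that we cannot yet place it.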